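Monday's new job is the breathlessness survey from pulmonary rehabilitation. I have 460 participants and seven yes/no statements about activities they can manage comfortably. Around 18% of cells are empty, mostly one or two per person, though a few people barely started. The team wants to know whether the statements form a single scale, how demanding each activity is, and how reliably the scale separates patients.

The decision that matters most is what I do with the empty cells. Picking the likeliest answer for each person and activity is tempting, but it turns every probability above one half into "yes". Refitting won't smooth that step away. I could easily reject a true Rasch model, even if the skipping were pure chance.

First, I'll fit every observed answer by marginal maximum likelihood, with nothing filled in. Scalability H will come from pairwise tables, each using whoever answered both items. I'll test fit with Q1, comparing observed and expected item counts within score groups. I should expect somewhat lower reliability and a modest excess of false rejections.

Second, if the team needs a completed file, I'll estimate ability θ and difficulty δ, then draw "yes" with probability 1/(1 + exp(δ − θ)). Only people who answered at least four statements qualify, and the rest stay in with what they gave. Published difficulties will come from my first fit, as even draws can distort their spread. Draws from logistic regressions on the other items can still inflate rejection. Rounded personal means can pass Q1 while inflating latent variance, H and reliability, so those are out too.

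Third, I'll recheck fit among complete responders. I won't rely on their parameter estimates, because if the most breathless skip more, mean ability will be too high. Nothing in this file can exclude that.

Fourth, before discarding a statement, I'll simulate many datasets from my fitted model and delete answers at our rates, once randomly and once more heavily at low ability. After rerunning the whole analysis, I'll compare rejection rate, H, reliability, latent variance and difficulty spread against the undeleted versions.

That check matters because the evidence is thin beyond very short binary scales and Q1, and it doesn't cover multiple imputation. If our 18% is tied to ability, I can't promise that every index is accurate.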